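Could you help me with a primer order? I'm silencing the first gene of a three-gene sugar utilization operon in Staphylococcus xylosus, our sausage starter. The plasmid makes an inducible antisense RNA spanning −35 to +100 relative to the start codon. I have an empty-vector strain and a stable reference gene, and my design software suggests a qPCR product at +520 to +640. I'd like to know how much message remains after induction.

Order a different pair for your main readout: a forward primer at roughly +10 to +30 and a reverse primer at roughly +160 to +200. This choice matters more than anything else in the plan.

Your software's product could look normal even with excellent silencing, because RNA beyond the antisense binding site may outlast cleavage at that site. Moving both primers into the binding site would also hide knockdown, since you would count antisense and plasmid. With one primer on either side of +100, you require message that is unbroken through most of the site, and the antisense cannot amplify exponentially.

Add pairs for about +250 to +370 and for both later genes to see how far any loss reaches. You also need an antisense assay, pairing a primer in the transcribed part of the vector with one in the insert.

Grow both strains with and without inducer. Take an early and a late sample, as silencing may weaken over time. Digest residual DNA with DNase, then reverse-transcribe with random primers. The same cDNA will serve all your assays.

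Before trusting the main pair, make three checks. Plasmid free of chromosomal DNA should give essentially no product. Inducer should make no difference in the empty-vector strain. Finally, an equal mixture of induced and uninduced RNA, combined before reverse transcription, should give the average of their linear signals. That tests whether abundant antisense suppresses the reaction itself.

Calculate ΔCt as target Ct minus reference Ct, then ΔΔCt as induced minus uninduced ΔCt. The fraction left is 2^(−ΔΔCt). Never average across amplicons.

The evidence for this position effect is thin and inconsistent between labs, so let your own comparison decide. If only the main pair drops, depletion is local. If the later genes drop, they could account for some of your phenotype. If antisense appears but nothing drops, test protein or activity for a translational block.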